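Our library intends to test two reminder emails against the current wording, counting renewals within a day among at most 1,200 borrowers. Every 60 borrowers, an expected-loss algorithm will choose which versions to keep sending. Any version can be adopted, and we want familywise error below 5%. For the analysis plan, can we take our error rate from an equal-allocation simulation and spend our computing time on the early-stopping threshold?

That simulation leaves out a feedback in your experiment: early outcomes decide which estimates get the chance to improve.

An algorithm hunting for useful information may turn away from an apparent winner as readily as from an apparent loser. Whatever luck was in that estimate then stays in it. In clinical designs using expected loss, false positives rise, probably for this reason.

With 20 recipients per version at the first look, one email could collect a run of keen readers, stop being sent, and eventually be adopted on that record. I can't say how large the effect would be with your renewal rates, but I suspect that the error rate in your analysis plan would be too low, and your threshold search would start from a design already over its limit.

Dropping needs its own calibration, because it can inflate familywise error even when the total and final decision are untouched. Use the equal-allocation simulation to confirm adequate power and some room below 5%. Then simulate all 1,200 borrowers with dropping and three equally effective emails. If error is too high, add 60 borrowers to the opening stage and repeat until it passes. Recheck power before turning to the stopping threshold. The rate to put in your plan is the one from fresh simulations of the completed design.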